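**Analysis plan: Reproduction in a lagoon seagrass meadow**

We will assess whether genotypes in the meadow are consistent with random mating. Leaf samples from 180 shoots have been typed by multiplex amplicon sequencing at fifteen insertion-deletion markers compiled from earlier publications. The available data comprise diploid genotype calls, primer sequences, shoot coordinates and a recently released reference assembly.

**Marker selection.** Before defining clones, we will locate every amplicon in the assembly. Nested, overlapping or adjacent targets will count as one locus, represented by the most reliably called marker. Ties will be settled by completeness and then diversity.

**Rationale.** Differently named markers need not be separate loci. Physically linked targets are transmitted together, whereas permutation treats them as independent. Using all fifteen could therefore raise the standardized index of association, r̄d, and falsely indicate clonality, even after clone correction. The approximate excess is the number of perfectly redundant pairs divided by all marker pairs, assuming equal variability. Three among our 105 pairs would add about 0.03.

**Testing.** We will derive multilocus genotypes from the selected markers and verify that their accumulation curve levels off. We will then run poppr's `ia` with 999 permutations on clone-corrected data (primary) and all shoots (secondary).

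**Sensitivity and limits.** Tests will be repeated with alternative representatives. Significance confined to the unpruned panel will be read as evidence of redundancy. Markers on different contigs may remain linked. Because mixed ancestry also creates association, we will test within lineages where sample sizes permit.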